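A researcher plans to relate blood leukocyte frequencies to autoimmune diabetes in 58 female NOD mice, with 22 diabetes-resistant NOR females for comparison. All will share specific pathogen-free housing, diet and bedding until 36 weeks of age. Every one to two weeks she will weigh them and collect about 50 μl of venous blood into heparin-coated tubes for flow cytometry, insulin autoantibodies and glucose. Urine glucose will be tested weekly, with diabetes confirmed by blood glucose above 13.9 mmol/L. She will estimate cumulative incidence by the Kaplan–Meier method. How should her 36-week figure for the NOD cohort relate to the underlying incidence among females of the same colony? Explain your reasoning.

Diabetes penetrance in NOD mice is sensitive to the environment, so the main question is whether repeated sampling could alter the disease. A 20–25 g female has roughly 1.5–1.8 ml of blood, making each 50 μl sample about 3% of the total, or somewhat more in young animals. This is readily replaced within one to two weeks and removes only a tiny share of the body's lymphocytes, most of which reside in tissues. The heparin stays in the tube.

Handling also raises corticosterone, which can suppress immune responses. However, a brief rise every week or two is small beside a process of islet destruction lasting months. With 58 mice, the 95% confidence interval on incidence will be roughly 12 percentage points either way. Bleeding would have to prevent or cause about seven cases to produce a shift of that size, which is unlikely with such a mild schedule.

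A second concern is missed or late diagnosis, because glycosuria appears only after blood glucose exceeds the renal threshold. Untreated NOD diabetes generally progresses to sustained, marked hyperglycaemia, so weekly urine tests, supported by regular blood glucose readings, should delay detection by only a week or so. That matters only for the few cases beginning just before 36 weeks, when the curve is usually flattening.

The Kaplan–Meier figure, calculated as one minus diabetes-free survival in the NOD mice alone, should therefore approximate the colony's underlying female incidence by 36 weeks under the same husbandry, within sampling error. A value of roughly 60–80% would be typical, although the colony's own rate is the proper benchmark. The NOR females should remain essentially free of diabetes, and no correction for bleeding is warranted.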